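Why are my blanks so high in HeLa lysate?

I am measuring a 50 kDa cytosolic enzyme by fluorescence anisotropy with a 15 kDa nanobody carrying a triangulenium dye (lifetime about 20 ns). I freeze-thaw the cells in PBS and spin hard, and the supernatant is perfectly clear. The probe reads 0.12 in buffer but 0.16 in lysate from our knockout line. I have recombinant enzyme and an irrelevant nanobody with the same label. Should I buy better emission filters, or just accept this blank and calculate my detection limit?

Best answer: Digest the lysate with a nuclease before you do either. Soluble DNA and RNA survive a hard spin, even when the supernatant looks clear. They can thicken the solution or bind a cationic dye, and both slow the probe as though it had found its target.

Anisotropy follows r = r0/(1 + τ/θ), with r0 near 0.4, lifetime τ and rotational correlation time θ. Raising your probe's θ from 9 to 13.5 ns would explain the whole offset. Since bound probe should read about 0.26, you are losing roughly a quarter of your window, and filters cannot fix slow tumbling.

1. Freeze-thaw three times in PBS containing 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. The enzyme requires magnesium.
2. Add a Benzonase-type nuclease, which cuts both DNA and RNA. Start with 90 minutes at 37 °C for 50 million cells per mL, or go colder if your protein is unstable.
3. Spin for 20 minutes at 20,000 × g and 4 °C. Give the supernatant 10 minutes with probe, then read.
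4. Subtract a parallel aliquot read with your irrelevant nanobody. This removes leftover offset but won't recover range.
5. Spike recombinant enzyme into identically digested knockout lysate for standards, staying below saturation. Top up with knockout lysate so every well holds equal total lysate.
6. Take the detection limit as 3.3σ/slope, using the standard deviation of digested knockout blanks for σ.

Compare the irrelevant probe in buffer, digested lysate and lysate incubated without enzyme. Raise dose or time until the background levels off, and blot to confirm that your target remains intact and soluble. If an offset persists, check probe-free lysate for optical background, then look for nonspecific binding. Call any drop "nuclease-sensitive background", since viscosity is the suspected cause but is unproven.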